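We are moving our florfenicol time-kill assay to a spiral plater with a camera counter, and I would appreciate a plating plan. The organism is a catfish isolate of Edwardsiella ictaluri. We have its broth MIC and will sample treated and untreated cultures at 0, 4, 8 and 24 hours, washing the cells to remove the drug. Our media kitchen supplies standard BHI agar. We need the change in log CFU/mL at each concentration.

A viable count assumes that a cell lying alone on agar can grow into a colony. For E. ictaluri on standard BHI, that can fail, leaving patches where cells are crowded and little elsewhere. Peroxide in the medium is the likely reason, as dense cells can share the work of removing it. A spiral plater thins the inoculum toward the rim, so the region you most need to count is the most vulnerable. Missing colonies could then be credited to florfenicol.

The essential change is to use catalase agar for every sample, including untreated controls.

1. Have the kitchen autoclave the BHI agar and let it fall to 45–50 °C, since hotter agar inactivates the enzyme.
2. Dissolve bovine liver catalase just before use, filter-sterilize it, and add it to 100 U/mL. Divide 100,000 by the lot's U/mg to get milligrams per litre. At 4,000 U/mg, you need 25 mg.
3. Swirl gently, pour level plates straight away, and store them chilled and away from light.
4. Spiral an untreated culture onto supplemented and standard plates. The benefit is a practical observation from a single strain, and neither the best dose nor the mechanism has been established. Drop the supplement only if both give matching counts of distinct colonies.
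5. Check that a tenfold dilution gives about a tenth as many colonies in the same sector. If supplemented tracks are patchy and stop abruptly, see whether the enzyme bubbles in hydrogen peroxide and remake the plates.
6. Plate at least three cultures per condition on one batch. Incubate at 30 °C, image after a night and at 48 hours, and adopt a reading time when counts are steady.
7. Divide the separate colonies counted by the millilitres deposited in those sectors, multiply by the dilution factor, and take the logarithm. Subtract each culture's starting value.

Should you later introduce selective plates, include catalase and benchmark them against nonselective catalase agar. Standard BHI could share their failure and hide it.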